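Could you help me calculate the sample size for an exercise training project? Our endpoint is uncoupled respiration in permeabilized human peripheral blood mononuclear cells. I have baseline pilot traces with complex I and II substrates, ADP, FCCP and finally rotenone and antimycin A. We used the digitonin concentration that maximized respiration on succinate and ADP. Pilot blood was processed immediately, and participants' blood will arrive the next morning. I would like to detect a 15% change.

Reset your digitonin dose using complete runs before taking a mean or variance from this pilot. These cells respond biphasically to your titration, and the maximum marks an overdose that suppresses your very endpoint.

1. Hold healthy donor blood for the delay your participants' samples will face, within 24 hours. Storage increases digitonin sensitivity.
2. Load at least 5 million cells/mL and give separate chambers 2, 3, 4, 5 or 6 µg/million cells, along with pyruvate and malate.
3. After about 15 minutes, add ADP, glutamate and succinate for the phosphorylating rate, P. Titrate FCCP carefully for the uncoupled rate, E, leaving out oligomycin. Subtract the final inhibited rate from each.
4. Keep the dose at which E and P agree best while both stay high. A shortage of detergent holds P below E, whereas a surplus pulls down E and eventually P too.

Then collect repeat visits at that dose, and base your power calculation on the new mean E and the standard deviation of within-person differences.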